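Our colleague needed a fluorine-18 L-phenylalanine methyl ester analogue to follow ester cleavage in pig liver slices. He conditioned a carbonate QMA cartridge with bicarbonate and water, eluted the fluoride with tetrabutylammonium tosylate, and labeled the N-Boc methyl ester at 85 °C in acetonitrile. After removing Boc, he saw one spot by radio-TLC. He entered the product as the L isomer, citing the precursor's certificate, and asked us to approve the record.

The assignment cannot be approved yet, because this product may be close to racemic and TLC would not show it. A Boc methyl ester readily enolizes when heated with base. Tosylate offers little protection, since it exchanges with basic anions on the cartridge, and his bicarbonate step makes the eluate more alkaline. A rinse with 2 mL of water suffices for a 46 mg cartridge.

He should establish chiral HPLC separation with a racemate, then calculate enantiomeric excess, 100 × (S − R)/(S + R), from the peak areas of both precursor and product.

If the drop is large, he should redesign the precursor before spending time on eluents. A tert-butyl ester appears to preserve much more optical purity, and pairing it with N-trityl can preserve virtually all of it. Because his assay requires a methyl ester, he could label that bulkier precursor, deprotect and then esterify, or try an N-trityl methyl ester. Neither route is established, and the guidance comes from tyrosine-type compounds, so he must repeat the chiral measurement on the finished tracer.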